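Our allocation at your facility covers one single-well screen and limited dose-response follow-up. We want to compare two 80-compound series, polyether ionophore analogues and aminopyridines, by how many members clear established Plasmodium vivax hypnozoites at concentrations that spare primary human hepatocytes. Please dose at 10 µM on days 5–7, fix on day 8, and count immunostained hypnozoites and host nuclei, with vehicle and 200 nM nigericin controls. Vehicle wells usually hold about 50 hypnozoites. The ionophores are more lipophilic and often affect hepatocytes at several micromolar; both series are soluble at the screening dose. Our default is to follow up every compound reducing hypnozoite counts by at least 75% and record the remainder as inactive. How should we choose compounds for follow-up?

The comparison needs each series to have a fair chance of revealing selective compounds. Counting noise is tolerable for strong effects: with about 50 hypnozoites per well, sampling error is around seven, and the cutoff of about 12 is far below vehicle. Both series are soluble, so precipitation should not hide activity. Compounds that lower counts by stripping the monolayer will pass initially, but host nuclei and dose-response will expose them.

The less protected decision is calling everything else inactive. Ionophores disturb ion gradients in the hepatocyte as well as the parasite, and 10 µM is above where many of these affect the host. The assay scores disappearance of a stained object, which probably depends partly on a functioning cell degrading the dead parasite. A poisoned hepatocyte that stays attached could retain a stainable hypnozoite until day 8, and even its own nucleus. An analogue could thus clear parasites at 200 nM yet look inactive at 10 µM.

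The nigericin control does not exclude this, because it demonstrates clearance at a fiftyfold lower concentration. Such masking is a risk rather than an established result, but it would fall mainly on the ionophores and could reverse the ranking. A toxic well cannot tell you what happens at a host-sparing dose.

I would therefore follow up compounds giving at least 75% reduction, plus those showing host injury regardless of hypnozoite count. Judge injury from nuclear shrinkage or condensation as well as number, using the existing images. To fit the allocation, use a few widely spaced concentrations reaching well below 200 nM, and count a hit only where clearance and healthy hepatocytes coincide. Record compounds as inactive at 10 µM only when both parasites and healthy hosts remain, and report any injured wells you cannot retest as unresolved in the series comparison.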